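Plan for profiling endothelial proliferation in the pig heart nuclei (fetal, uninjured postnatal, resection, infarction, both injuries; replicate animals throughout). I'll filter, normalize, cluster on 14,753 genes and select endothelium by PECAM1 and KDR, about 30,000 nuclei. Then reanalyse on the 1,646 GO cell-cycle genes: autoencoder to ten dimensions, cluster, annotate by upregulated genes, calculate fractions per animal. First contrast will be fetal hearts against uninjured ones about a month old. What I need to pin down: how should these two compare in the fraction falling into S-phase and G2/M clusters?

I'll start in the tissue. Fetal coronary vessels are expanding rapidly, so a substantial minority of their endothelial cells should be cycling. A month-old pig's heart is still growing and adding capillaries, but more of its endothelium has become quiescent.

When I isolate nuclei, I leave behind cytoplasmic RNA and cells whose nuclear envelope has broken down in mitosis. Could that erase the G2/M cluster? The envelope is absent for roughly an hour or less, against several hours in G2 and around eight in S. G2 nuclei already express TOP2A, MKI67 and CENPF, so they remain recognisable. I would lose perhaps a tenth of the S/G2/M population at both ages, which is too little to alter the comparison. Cycling endothelium also retains PECAM1 and KDR, so it should pass through the selection step.

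Next I drop everything except the cell-cycle genes. That could merge arterial, venous, capillary and endocardial populations that differ mainly in other genes. It would matter for identifying which subtype divides, but endothelial identity has already been assigned using the broad gene set, and the genes that distinguish phases are retained. A cycling nucleus still enters the numerator whatever its subtype, and a resting one still enters the denominator. The strong, coordinated S and G2/M programmes should also survive compression to ten dimensions.

I therefore expect fetal hearts to have clearly higher fractions in both the S-phase and G2/M clusters. Uninjured month-old hearts should retain smaller but detectable fractions, with correspondingly more nuclei in non-cycling clusters, which will probably be the majority at both ages. The exact fold difference has to come from the data, but the plan is suited to this contrast as it stands.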